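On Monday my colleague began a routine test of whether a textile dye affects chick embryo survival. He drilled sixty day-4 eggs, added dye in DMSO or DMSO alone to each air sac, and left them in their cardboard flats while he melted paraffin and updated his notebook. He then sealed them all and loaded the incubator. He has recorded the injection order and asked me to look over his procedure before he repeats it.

The step to change is the wait in the flats, which held the eggs upright after dosing. At this age the embryo floats at the highest point of the yolk, so it probably lay just beneath concentrated DMSO. A pause of only minutes in that position reportedly raises mortality, whether or not dye is present.

For the repeat, he should melt the paraffin and prepare labels before opening any shell. With treatments interleaved, he should dose one egg, seal it and immediately rest it on its side in a rack. The notebook and the next egg come after that. The eggs should remain horizontal on the way to the incubator and inside it.

Monday's deaths cannot confidently be attributed to the dye. Plotting them against injection order may give a hint, although a flat pattern would not clear the procedure, because every egg waited.

Support for this precaution is informal, and the size of the harm is unknown. He should verify the revised handling by following solvent-only eggs alongside uninjected ones.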